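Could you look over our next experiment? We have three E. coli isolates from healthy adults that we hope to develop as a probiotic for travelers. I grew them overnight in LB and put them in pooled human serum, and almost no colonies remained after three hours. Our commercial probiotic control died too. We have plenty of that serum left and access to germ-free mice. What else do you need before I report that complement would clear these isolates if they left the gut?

First repeat the assay with cells grown in minimal medium. Prior growth can reverse the verdict, so that a probiotic killed after LB multiplies in serum after M9 glucose. Your commercial control could switch too. Here is my plan.

1. Wash starters of all three isolates and of sensitive and resistant controls. Dilute each 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Leave out iron, yeast extract and casamino acids, and supplement only what a strain requires. Rich broth that is stationary, anaerobic or supplemented with bile is not a dependable substitute.
2. Grow at 37°C for 16–24 hours, using growth curves to match phase.
3. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Allow no recovery in broth.
4. Colonize germ-free mice for five days, with one isolate per group. Suspend fresh feces, remove debris with a slow spin, then wash and dilute the bacteria. Assay them directly, since culturing may erase their gut-adapted state.
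5. Add one part of each preparation to nine parts normal serum, and separately to heat-inactivated serum from the same pool. Plate at zero, one and three hours.
6. Calculate F = CFU(t)/CFU(0) without a cap. Below one means killing, near one means persistence, and above one means replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).
7. Repeat on separate days, verify controls in both media, report every condition, and judge each isolate on its highest survival.

If mice are scarce, start with isolates whose media disagree. Fecal cells have behaved like minimal-medium cultures, but only a few strains have been examined, without competing microbiota, and the mechanism is unknown. Report any growth in serum as a hazard, which by itself shows neither gut escape nor disease.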